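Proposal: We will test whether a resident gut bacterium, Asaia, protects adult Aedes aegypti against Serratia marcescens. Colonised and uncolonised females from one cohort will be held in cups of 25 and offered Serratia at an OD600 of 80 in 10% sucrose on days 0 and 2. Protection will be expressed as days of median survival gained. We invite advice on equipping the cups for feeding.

Review: Your challenge travels in something the animals live on. Whenever dosing interferes with sustenance, deprivation can masquerade as an effect of the dose. Nematode workers risk this when they use auxin to destroy a tagged protein: some preparations, for unknown reasons, reduce growth of the worms' bacterial food, and hunger may be read as protein loss.

For you, the necessity at risk is clean water. If the suspension is the only liquid, survival will reflect water restriction as well as infection, perhaps through dehydration or repeated drinking. Sucrose controls escape this and so cannot correct it. Restriction takes more days from hosts of a weakened strain than from hosts of the wild type, so I suspect it would also hide much of any protection.

Please specify two cotton feeders in every cup, one for sucrose with or without Serratia and one for sterile water, spaced to prevent wicking. Renew the water daily. Duplicate every group without water, and estimate protection separately under each condition. Plate about six guts per group on selective agar at 24 to 48 hours, and again later, to detect reduced exposure or clearance. If the budget covers only one condition, keep the water.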